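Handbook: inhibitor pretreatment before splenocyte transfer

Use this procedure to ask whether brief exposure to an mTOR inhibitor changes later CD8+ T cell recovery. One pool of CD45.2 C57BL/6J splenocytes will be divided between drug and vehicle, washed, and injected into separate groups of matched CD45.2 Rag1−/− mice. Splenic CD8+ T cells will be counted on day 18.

Both arms come from one CD45.2 pool. Co-transferred wild-type CD45.1 and CD45.2 C57BL/6J splenocytes give a severalfold CD45.1 excess among splenic CD8+ cells in these hosts by day 18, but this procedure has no second strain or marker to correct for.

1. Inject equal viable cell numbers, so that both arms start alike.
2. Spread treatments across cages, to balance housing effects.
3. Count CD3+ CD8+ cells per spleen, since the hosts contribute none.
4. Compare drug directly with vehicle, because only treatment differs, and report the fold change.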